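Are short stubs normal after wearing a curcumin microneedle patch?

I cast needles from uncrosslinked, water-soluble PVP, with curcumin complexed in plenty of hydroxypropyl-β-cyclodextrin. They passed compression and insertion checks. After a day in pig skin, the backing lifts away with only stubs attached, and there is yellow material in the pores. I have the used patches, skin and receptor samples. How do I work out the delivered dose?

Those stubs are expected, and an ordinary mass balance will do. Missing tips are a concern with crosslinked hydrogel needles that should come out whole, particularly Gantrez/PEG beneath a reservoir rich in your cyclodextrin. Yours are uncrosslinked PVP, so they are designed to dissolve and stay in the skin. You have no reason to change polymer or add a compatibility control on that account.

Assay unused patches from the same batch to establish the starting dose. Then measure curcumin in the used backing, surface wipes, extracted skin and receptor fluid. Correct the cumulative receptor amount for samples withdrawn along the way.

The delivered amount is the drug in the cleaned skin plus the drug that reached the receptor. Divide by the starting dose and multiply by 100 for a percentage. Report the two compartments separately as well, because curcumin retained in skin has not crossed it.

Finally, confirm that all fractions add up to roughly the starting dose. Protect samples from light, and check extraction recovery with spiked skin, since curcumin degrades readily.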